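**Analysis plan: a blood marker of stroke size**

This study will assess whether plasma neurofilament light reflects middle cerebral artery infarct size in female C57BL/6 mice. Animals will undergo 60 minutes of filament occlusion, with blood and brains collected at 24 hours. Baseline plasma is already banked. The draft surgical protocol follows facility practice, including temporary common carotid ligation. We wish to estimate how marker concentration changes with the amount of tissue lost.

**Surgical amendment.** Carotid ligation will be omitted. Many mice of this strain rely on that vessel to perfuse the posterior cerebral artery, so ligation can extend injury into the hippocampus and thalamus and approximately double its volume. A marker could then appear to track lesion size merely by separating one-territory from two-territory strokes.

The common carotid will remain patent, with entry through the external carotid stump. A removable pterygopalatine ligature will restrict collateral supply, and a 1.5 mm coating will keep the posterior artery's origin unobstructed.

**Validation.** Findings across laboratories are inconsistent, and the approach needs revalidation in females. A pilot will check filament fit, a Doppler reduction exceeding 80%, and sparing of posterior structures. Its variability will determine sample size.

**Analysis.** Edema-corrected infarct percentage will be 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume. Log marker concentration will be regressed on this value. A blinded reader will record hippocampal and thalamic infarcts, and estimates will be reported with and without those animals. Any such infarct will trigger a review of coating length and carotid patency.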